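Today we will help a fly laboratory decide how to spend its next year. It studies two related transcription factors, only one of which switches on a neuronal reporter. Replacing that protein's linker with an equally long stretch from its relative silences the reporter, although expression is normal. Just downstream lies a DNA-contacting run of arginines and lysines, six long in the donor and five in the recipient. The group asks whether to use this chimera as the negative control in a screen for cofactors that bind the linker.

A quick yes could send them hunting for a linker cofactor to explain a defect that the linker did not cause. Look at the junction. If you line up six basic residues against five from the downstream side, one sticks out, and an equal-length swap carries it along. The chimera now has an extra charge beside the DNA. Any partners it loses might reflect altered DNA binding.

So rebuild before you screen. Use a structural model to start the swap after the upstream domain's last equivalent residue. Mark the full basic run in each parent, match both ends, and put a gap inside the shorter run. Take donor sequence only up to its run, then continue from the first residue of the recipient's. If the protein comes out shorter, let it.

Now test both chimeras beside wild type at matched expression. You need that check because the supporting evidence comes from one mouse protein pair. If activity returns fully, the case for the screen largely disappears. If a defect persists, that much belongs to the linker, and the rebuilt chimera is your control.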